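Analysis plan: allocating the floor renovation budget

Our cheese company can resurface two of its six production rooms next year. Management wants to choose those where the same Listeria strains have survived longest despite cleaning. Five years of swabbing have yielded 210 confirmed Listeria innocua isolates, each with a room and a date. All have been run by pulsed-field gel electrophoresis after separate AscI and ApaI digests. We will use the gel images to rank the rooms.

A ranking built only on complete two-enzyme profiles could make the worst room look clean. Entire L. innocua clones, including dominant residents, can give good AscI patterns yet nothing usable with ApaI.

We will therefore cluster every acceptable AscI pattern. Each ApaI failure gets one repeat from a fresh plug. If it fails again while an ApaI control cuts and that plug digests with AscI, its pulsotype becomes the AscI type plus "ApaI non-typeable". These isolates will count toward the ranking, marked as single-enzyme calls, with representatives sequenced before money is committed.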